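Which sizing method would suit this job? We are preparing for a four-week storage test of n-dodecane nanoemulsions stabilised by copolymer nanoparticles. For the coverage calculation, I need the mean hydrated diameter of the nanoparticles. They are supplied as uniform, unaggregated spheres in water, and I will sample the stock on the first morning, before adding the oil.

You want one average to represent a population, which is risky when that population may be spreading out or dividing into groups. Stored emulsions of this kind are an example. Their z-average from dynamic light scattering can stay flat while the droplet distribution broadens, for reasons not yet understood, so their stability is judged by separating the sizes.

That error needs a changing distribution to overlook, however. Your sample is a single narrow population, measured once, with no oil droplets to ripen. An average describes it well, so use ordinary dynamic light scattering. Dilute the stock in filtered water, let it reach the set temperature, take three readings and use the mean z-average in your calculation.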